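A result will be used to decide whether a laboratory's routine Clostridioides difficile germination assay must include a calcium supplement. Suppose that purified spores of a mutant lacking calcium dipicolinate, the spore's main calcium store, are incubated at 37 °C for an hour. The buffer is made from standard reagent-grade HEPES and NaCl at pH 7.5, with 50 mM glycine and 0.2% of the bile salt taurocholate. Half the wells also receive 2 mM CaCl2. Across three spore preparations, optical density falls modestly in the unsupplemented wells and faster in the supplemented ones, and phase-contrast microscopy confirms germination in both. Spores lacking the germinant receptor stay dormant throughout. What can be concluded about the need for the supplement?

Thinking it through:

The unsupplemented spores germinated, so my first question is whether that observation is real. Could settling or clumping have lowered the optical density? Either could, but neither turns spores phase-dark, and microscopy confirms germination. Could spores without calcium dipicolinate be so unstable that they change spontaneously? The receptor-deficient spores stay dormant in the same conditions, which argues against a nonspecific effect of the incubation and supports ordinary germinant signalling. Agreement across three preparations also makes one odd batch unlikely.

Is the unsupplemented buffer really free of calcium? Probably not. Reagent-grade salts and taurocholate can carry traces, and the spores may retain a little, so micromolar calcium could be helping. That would matter if the claim were that germination needs no calcium whatsoever. But the decision is whether someone must add CaCl2 to an ordinary buffer, and the routine assay will contain those same traces. Stripping them out with a chelator would test a condition the laboratory does not use.

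Does the mutant mislead me about normal spores? Normal spores release a large calcium store as they germinate, which can help their neighbours along. The mutant lacks that contribution, so it should be at least as dependent on an outside supply. If it manages without supplementation, spores with an intact store should manage too.

What about the modest size of the fall? Part of the usual optical change comes from releasing calcium dipicolinate, so these spores have less signal to lose, and a small drop need not mean a failed assay. The faster fall with 2 mM CaCl2 is consistent with calcium accelerating germination, but a faster reaction does not make the additive necessary when germination is already detectable within the hour.

I conclude, with good confidence, that the calcium supplement is not required for germination under these assay conditions, although it speeds the response. The laboratory can go ahead with its glycine and taurocholate buffer without added calcium.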